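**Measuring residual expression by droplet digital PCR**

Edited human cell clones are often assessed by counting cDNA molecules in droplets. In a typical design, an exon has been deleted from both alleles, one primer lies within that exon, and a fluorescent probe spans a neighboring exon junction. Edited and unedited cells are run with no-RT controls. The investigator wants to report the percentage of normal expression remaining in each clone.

Search the genome for intronless matches to the spliced mRNA before interpreting the counts. Such retrocopies can preserve both primer sites and the probe junction. When transcribed, they produce positive droplets in a complete knockout while no-RT wells stay negative.

Align any copies with the parent, redesign the primers so that their 3' ends sit on differences, and test specificity against parent and copy templates separately. If signal persists, amplify it conventionally and sequence several clones. Attribute it to the targeted gene only when the sequence is parental.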